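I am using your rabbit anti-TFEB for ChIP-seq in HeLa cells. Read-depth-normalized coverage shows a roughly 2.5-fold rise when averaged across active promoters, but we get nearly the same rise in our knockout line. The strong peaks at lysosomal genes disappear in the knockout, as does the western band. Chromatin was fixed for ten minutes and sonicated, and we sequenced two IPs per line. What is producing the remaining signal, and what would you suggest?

The remaining signal is most likely nonspecific recovery of open, highly transcribed chromatin. Active promoters shear readily and stick to antibodies and beads, so a two- to threefold rise is common in sonicated ChIP, and depth normalization does not remove it. Losing the lysosomal peaks and western band in the knockout is good evidence that the antibody recognizes TFEB and that those peaks are real. The average promoter rise should not be interpreted as TFEB binding, even if it exceeds input.

The quickest check is to plot input from each line over the same promoters. If it shows a similar rise, the likely cause is fragmentation and library bias, and normalizing to input will largely flatten it. If input is flat but a matched rabbit IgG IP rises, chromatin is sticking during the IP. Preclearing, blocking beads with BSA, titrating down the antibody and including 500 mM NaCl and LiCl washes should reduce that. Flat IgG does not rule out sticking, as these libraries can be too sparse to show it. If both are flat and well covered, cross-reaction with another promoter protein becomes more plausible, since a clean western does not exclude it in fixed chromatin. The relatives TFE3 and MITF would be candidates if residual peaks are sharp and centred on E-boxes, and an antibody to a different TFEB epitope would be the fallback. Without sequenced controls, qPCR at a few affected promoters and a gene desert gives a first answer.

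You probably don't need to repeat the experiment, because the knockout is your best background control whichever cause applies. Count reads from all four IPs over a combined peak set and test wild type against knockout in DiffBind or csaw, keeping sites with an FDR below 0.05 and at least twofold enrichment. Normalize on large background bins, since normalizing on peak counts can erase real differences. The retained sites should be enriched for the CLEAR motif near their summits.

If you want weaker targets, add a third replicate and consider treating both lines with 250 nM Torin 1 for one to two hours, as TFEB is largely cytoplasmic in fed cells.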